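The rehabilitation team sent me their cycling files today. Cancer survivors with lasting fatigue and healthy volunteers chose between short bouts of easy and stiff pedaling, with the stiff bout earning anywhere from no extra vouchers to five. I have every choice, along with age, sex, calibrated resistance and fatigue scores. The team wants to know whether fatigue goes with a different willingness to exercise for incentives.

My instinct is to let participant random effects handle individual differences. But anyone who takes the stiff bout every time belongs to a pile at the ceiling, which a normal distribution describes badly. In psychiatric grip tasks, that pile can be around three times as large in patients. If that happens here, survivors could look eager at small incentives while a shortfall at large ones disappears. The pattern varies across labs and I cannot assume it extends to cycling, so I need our own counts.

I'll plot each rider's choices against vouchers, tally always-stiff and always-easy riders separately by group, and run Fisher's exact test. With the full sample declared primary, I'll fit a mixed logistic model containing group, incentive, their interaction, age, sex, and rider intercepts and slopes. Then I'll repeat it without the flagged riders. Both fits get contrasts and intervals at every incentive and for highest minus lowest.

Dropping ceiling scores necessarily lowers a mean. If the fits disagree, I'll report both how many riders never switched and how the switchers differ. I'll also check whether flagged riders had undemanding resistance settings.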